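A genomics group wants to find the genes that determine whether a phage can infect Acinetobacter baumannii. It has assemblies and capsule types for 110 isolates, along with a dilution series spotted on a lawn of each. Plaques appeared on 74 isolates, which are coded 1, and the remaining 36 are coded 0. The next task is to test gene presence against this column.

First retest the 36 zeros for phage multiplication in broth, counting progeny on an isolate that gives good plaques.

The reason lies in how a zero arises. A plaque requires both replication and visible spread through a lawn, so its absence means only that at least one failed. Miscoded hosts can weaken real associations or point to genes for plaque visibility. Optical density has a similar gap, because it requires replication plus growth suppression.

To isolate replication, dilute away the input. After k hundredfold transfers, a nonreplicating dose P0 leaves at most P0/100^k. Thus 10^4 PFU/ml becomes 1 after two transfers, below the 200 PFU/ml detectable in 5 µl.

Add that dose to overnight culture diluted 1:100 in 6 ml LB. Shake triplicates at 37°C for three days, transferring daily, and titrate filtrates before transfers and at the finish. Sustained titres well above carryover show replication, provided a known host amplifies, phage alone fades, and bacteria alone leave the indicator unmarked. Repeat late or single-culture positives from stock, as they may be mutants.

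Then run the association on replication, keeping plaque formation as a separate trait.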